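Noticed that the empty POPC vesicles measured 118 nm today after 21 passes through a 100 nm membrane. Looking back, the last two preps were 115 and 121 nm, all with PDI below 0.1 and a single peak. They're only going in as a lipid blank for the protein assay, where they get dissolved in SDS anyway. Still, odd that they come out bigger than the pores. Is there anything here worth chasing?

No, there's nothing to chase. About 110 to 130 nm is normal for POPC through a 100 nm membrane, and 115, 118 and 121 nm with a single peak and PDI below 0.1 means my extrusion is reproducible.

Coming out a little larger than the pores has ordinary explanations:

- Fluid vesicles deform on their way through, then round up to a diameter slightly wider than the pore.
- DLS reports an intensity-weighted hydrodynamic size, which favours the larger vesicles in the population.
- The pore rating is nominal, so it isn't a sharp cutoff.

More passes would barely change the size, and it stops mattering once SDS dissolves the vesicles. What does matter for the blank is matching the samples' lipid concentration, buffer and final SDS, since lipid can add background in protein assays. If the loaded vesicles lose lipid during washing or a column step, I should match the blank to what they contain afterwards. The standards should get the same SDS too, and everything should be clear before reading, because leftover turbidity would count as protein.

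I'll record 118 nm and use this prep as it is. A second peak, a PDI climbing towards 0.2 or a jump past roughly 150 nm in a future batch would be my cue to check for a torn or badly seated membrane.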